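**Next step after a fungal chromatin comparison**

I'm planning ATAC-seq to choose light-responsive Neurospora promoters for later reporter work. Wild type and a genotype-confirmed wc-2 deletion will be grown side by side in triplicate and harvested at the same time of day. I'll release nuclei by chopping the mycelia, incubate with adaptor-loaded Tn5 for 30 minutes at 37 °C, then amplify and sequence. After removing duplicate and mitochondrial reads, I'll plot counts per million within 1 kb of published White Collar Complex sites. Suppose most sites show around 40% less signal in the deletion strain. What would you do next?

Let's start with what ATAC-seq assumes. It was developed on counted mammalian cells that lyse easily, giving a predictable amount of chromatin per dose of Tn5. We have walled, multinucleate hyphae, so chopping gives a less predictable yield and some damaged nuclei. If the deletion preparations had more background, every true peak would lose counts per million, including ours.

How big would that have to be? We would need roughly a 40% loss of enrichment, consistently in the mutant. One poor preparation could do that, but a repeated difference is less likely with strains grown side by side, since losing wc-2 leaves vegetative growth broadly normal. We can also see it in the same data, because unrelated open promoters would fall too. Mitochondrial reads are already out of the denominator, and the White Collar sites are too small a share of the genome to distort it much.

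Then we ask what the comparison means. WC-2 is needed for the complex to bind DNA, so reduced accessibility at its sites makes good mechanistic sense. But the complex also works in the dark as part of the clock, and matching harvest time cannot give the mutant a working clock. Dependence on WC-2 therefore identifies good candidates without telling us how strongly each responds to light.

We would take this as WC-2-dependent accessibility, confirm that unrelated promoters are steady, and move on to a shortlist. We would rank sites by reproducible loss and clear assignment to a promoter, then measure their transcripts by RT-qPCR in both strains, in darkness and after roughly 15, 30 and 60 minutes of light, harvesting dark samples under red safelight. Promoters with low dark expression and strong induction that disappears in the deletion go into reporters, with the binding sites included.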